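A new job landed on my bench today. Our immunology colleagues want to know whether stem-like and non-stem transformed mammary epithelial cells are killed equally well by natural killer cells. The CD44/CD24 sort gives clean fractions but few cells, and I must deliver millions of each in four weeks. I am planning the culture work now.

My instinct was serum-free mammosphere medium, but attached stem-like cells yield epithelial CD44-low/CD24-high descendants in it within two weeks, and sorted non-stem cells do not survive. That would spoil both targets.

I will therefore grow two monolayers with 10% foetal calf serum in 1:1 DMEM:F12, plus insulin (10 µg/mL), EGF (10 ng/mL) and hydrocortisone (0.5 µg/mL). Each can hold its phenotype that way for about the month I need. Experience elsewhere is mixed, so I will restain for both markers weekly and again when the killing assay starts.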